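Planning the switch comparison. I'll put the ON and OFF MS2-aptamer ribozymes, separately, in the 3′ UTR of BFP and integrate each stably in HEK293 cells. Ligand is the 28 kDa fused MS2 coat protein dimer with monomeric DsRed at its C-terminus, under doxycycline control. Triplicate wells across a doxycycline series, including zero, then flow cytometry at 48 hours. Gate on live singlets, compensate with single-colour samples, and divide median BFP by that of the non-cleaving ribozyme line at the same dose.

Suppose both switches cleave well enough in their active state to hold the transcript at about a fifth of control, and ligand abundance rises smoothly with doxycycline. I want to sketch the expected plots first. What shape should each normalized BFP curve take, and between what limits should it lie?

We can start with what cleavage does: it separates the BFP message from its poly(A) tail, so more cleavage means less fluorescence. Ligand suppresses cleavage in the ON switch and promotes it in the OFF switch. Our non-cleaving line defines 1, and the active ribozyme gives about 0.2.

Could DsRed get in the way of binding? It roughly doubles the ligand's mass, but it is monomeric, and the coat protein binds RNA through a beta-sheet face that remains available in terminal fluorescent fusions. Affinity would have to fall enough to leave the aptamer mostly empty at full induction, which is unlikely for such a tight interaction. A modest loss would just shift our curves towards higher doxycycline.

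Next we ask whether the denominator cancels what we want it to. Doxycycline effects and expression burden should be similar at matched doses, and red spillover into BFP is small and compensated. Integration differences would not cancel if the lines have different sites or copy numbers, but they would mainly rescale a curve without changing its direction. With the active states at a fifth of control, as we're supposing, that scale is already anchored, and DsRed lets us confirm comparable induction.

Finally, BFP is stable, so the OFF line must dilute protein made before induction. With roughly two doublings in 48 hours, about a quarter of the initial gap could remain, putting a full fall from 1 to 0.2 nearer 0.4 at harvest. The ON line lags similarly. That trims the range while preserving the shapes.

So we draw the ON curve rising monotonically from about 0.2 towards a plateau at or below 1, and the OFF curve falling from at or below 1 towards a floor of about 0.2. Both should look roughly sigmoidal against log doxycycline. We treat 0.2 and 1 as outer limits, giving at most about fivefold regulation, with leaky ligand expression, incomplete switching and BFP lag keeping the real curves somewhat inside them. They need not be mirror images or share a midpoint.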